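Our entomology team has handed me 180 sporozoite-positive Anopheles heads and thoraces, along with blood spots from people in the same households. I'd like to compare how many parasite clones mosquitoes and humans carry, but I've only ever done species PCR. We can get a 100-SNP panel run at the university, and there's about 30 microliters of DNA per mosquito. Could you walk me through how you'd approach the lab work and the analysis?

I'd run both sample types on the same panel, after a pilot, because scarce parasite DNA makes mosquitoes lose minor clones.

First measure parasite DNA by 18S qPCR, using 2 microliters, and confirm the species matches the panel. Pilot about 20 mosquitoes in duplicate, typically at 5 microliters per reaction, with blanks, uninfected mosquitoes and known strain mixtures diluted to similar densities. If weak samples fail, add targeted preamplification to both sample types. Randomize samples across plates, freeze 10 microliters in reserve and request allele read counts.

Drop samples missing over 20% of calls, then estimate clone numbers with THE REAL McCOIL, trying low and high starting values. If transmission is low, keep its ceiling, maxCOI, locally realistic and start within it, since a generous one can inflate single-clone samples with missing calls. Compare hosts by regression, accounting for household and parasite density. If microhaplotypes are available, choose those, since they resolve related clones better.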